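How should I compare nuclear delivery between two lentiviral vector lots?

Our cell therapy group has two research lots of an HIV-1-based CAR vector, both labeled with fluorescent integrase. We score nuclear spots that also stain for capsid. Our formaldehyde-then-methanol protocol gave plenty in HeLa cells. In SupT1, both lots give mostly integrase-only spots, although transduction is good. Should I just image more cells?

More images would repeat the same bias. Nuclear capsid is hidden under the host protein CPSF6. Methanol alone uncovers it in HeLa cells, as does the competitor PF74 alone, but SupT1 and primary CD4+ T cells require the two together.

Incubate live cultures with 15 µM PF74 at 37°C for the last 2 hours, keeping it present while they attach to coated glass. Follow with 4% formaldehyde for 15 minutes, a wash, and ice-cold methanol for 10 minutes. Rinse in PBS, block and add antibody. Pick spots in 3D by integrase so that negatives are counted too.

Run a DMSO sample for each lot and compare integrase spots per nucleus, because some labs see spots vanish with PF74 and others don't. The drug can also breach capsids, uncover vector DNA and dislodge complexes from nuclear speckles. Shorten the pulse if testing allows, and compare integrity, DNA exposure and position only in drug-free wells.

Whenever you change target cells, to macrophages for example, test each treatment separately, together and omitted.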